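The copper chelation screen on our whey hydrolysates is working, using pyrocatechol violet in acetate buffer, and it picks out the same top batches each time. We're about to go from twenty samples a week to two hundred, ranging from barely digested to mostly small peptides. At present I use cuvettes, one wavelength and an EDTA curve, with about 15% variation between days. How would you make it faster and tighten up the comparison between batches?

Move to 96-well plates, and report every batch against a reference hydrolysate run on the same plate. A pooled hydrolysate, frozen in single-use aliquots, will track daily changes in pH and timing better than EDTA, which binds copper much more tightly than your peptides do. Keep EDTA as a reagent check.

Scale your present recipe to 200 to 250 µL at the same final concentrations. Using a multichannel pipette, mix sample with buffered copper, wait ten minutes, add dye and read after another fixed interval. Run one time course on your least and most digested samples to find when both have settled. Make the dye fresh daily and the buffer in bulk. Acetate buffers weakly near pH 6, so check the final pH with your most concentrated samples. If it shifts, adjust the samples beforehand or switch to 50 mM MES.

Compare batches at equal protein, measured by total nitrogen, because Bradford and BCA responses change with digestion. Barely digested samples may also be cloudy, so give each a blank containing copper but no dye. Read the complex near 632 nm and the free dye near 440 nm, since their blank-corrected ratio reduces path length differences. Scan a few samples with dye but no copper as well, as intact protein may bind the dye and distort that ratio.

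For routine screening, run duplicates at one concentration giving roughly 30 to 70% chelation. With sample blanks, that fits 24 batches per plate and leaves 24 wells for the reference curve, EDTA, and controls with and without copper, or nine plates a week. Save full dilution curves for the leaders and anything out of range.

Before switching, run twenty previous batches spanning the digestion range on three days and confirm that the ranking matches the cuvettes. Variation below 10% is a reasonable target. Chart a second frozen hydrolysate as an independent control, and repeat any plate where it falls outside three standard deviations.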